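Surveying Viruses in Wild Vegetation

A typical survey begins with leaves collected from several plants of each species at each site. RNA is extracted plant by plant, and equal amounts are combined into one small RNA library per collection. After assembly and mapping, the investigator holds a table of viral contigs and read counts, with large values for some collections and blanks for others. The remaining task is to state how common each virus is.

A blank in this table leaves the number infected undetermined. The host's silencing machinery produces viral small RNAs, and its activity varies, so even a wholly infected collection can look negative when sequenced deeply. Dividing a strong library's reads by its pool size therefore gives no detection limit for another.

Reserve some of every extract before pooling. Assay all pools, blanks included, for each candidate virus by controlled RT-PCR, confirming products by sequencing. Wherever a pool amplifies, assay its members separately. Report positive plants over plants tested, with a binomial interval.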